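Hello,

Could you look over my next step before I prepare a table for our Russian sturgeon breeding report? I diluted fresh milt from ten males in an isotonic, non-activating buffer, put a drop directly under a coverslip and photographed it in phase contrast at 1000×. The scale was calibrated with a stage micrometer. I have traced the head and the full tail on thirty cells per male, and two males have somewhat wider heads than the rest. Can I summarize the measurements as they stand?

Dismissing the wider heads as a staining artifact would be a mistake here. Russian sturgeon heads do swell in Diff-Quik or plain eosin, which is why Spermac is preferred for measuring stained smears. Your cells went straight from buffer to phase contrast and never met a dye, so that cause is absent.

Go ahead with the table. Calculate the mean and standard deviation of each dimension for every male, then summarize the stock using the ten male means. Keep the two males with wider heads, and state the buffer, optics and measurement landmarks.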